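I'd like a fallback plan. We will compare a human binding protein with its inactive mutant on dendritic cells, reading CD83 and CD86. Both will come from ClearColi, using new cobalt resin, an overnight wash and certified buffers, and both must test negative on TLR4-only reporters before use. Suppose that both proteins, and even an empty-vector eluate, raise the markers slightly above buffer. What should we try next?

Most people would suspect stray endotoxin from the lab, but your TLR4 test would have caught that.

Consider instead what a contaminant must do to fail your screen: it must both stimulate cells and do so through one chosen receptor. Any assay with a second hurdle loses the positives that clear only the first. Toeprinting, which locates obstacles to translation by finding ribosomes parked on RNA, misses some real obstacles, probably because the ribosomes drop off.

Your equivalent would be bacterial material that dendritic cells sense without TLR4, probably lipoproteins acting on TLR2. The activity can survive overnight washing, and would make both proteins look stimulatory while blurring any difference between them.

Try polymyxin B resin. Odd as it sounds for TLR4-negative protein, it strongly reduces this activity in reporter assays. Dialyse into phosphate-buffered 150 mM NaCl at pH 7.4, adjust to 1 mg/ml and save some untreated. Mix with 200 µl of washed resin per milligram for eight hours at room temperature, remove the beads, filter and remeasure.

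Titrate matched samples on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, using 50,000 cells in 100 µl for 24 hours. Without those genes, even cells that respond well to synthetic lipopeptide may show little. When the working dose matches buffer, retest your dendritic cells, including an identically treated empty-vector eluate to see whether their background has gone too.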